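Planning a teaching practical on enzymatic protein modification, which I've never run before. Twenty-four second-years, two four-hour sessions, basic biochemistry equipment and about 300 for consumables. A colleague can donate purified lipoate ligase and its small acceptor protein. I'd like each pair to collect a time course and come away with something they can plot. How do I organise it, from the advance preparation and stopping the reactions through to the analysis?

I'd use a native gel shift, with reactions in session one and gels in session two. Lipoylation removes a lysine's positive charge, so a small acidic acceptor runs faster, and students can plot the fraction converted.

- Ask your colleague for their assay conditions, mostly unmodified acceptor and a fully lipoylated standard. Acceptor made in E. coli may already be partly modified. Allow about 2 mg for the class and rehearsals.
- Pilot everything a few weeks ahead. Assuming E. coli LplA, start with 20 µM acceptor, 0.2 µM ligase, 200 µM lipoic acid, 2 mM ATP and 5 mM MgCl₂ in 25 mM phosphate, pH 7.5, at 30 °C. Adjust the enzyme to give half conversion in about ten minutes, then freeze aliquots for each pair.
- In the pilot, also try ordinary 12% SDS-PAGE. Mass predicts mobility poorly for small acidic proteins, and E. coli H protein (GcvH) runs visibly faster when octanoylated. Your acceptor and lipoate may behave differently, so run both forms, separately and mixed, on each gel type. If SDS separates them cleanly, you can use it for the class and simply stop samples in SDS loading buffer.
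- In session one, each pair prepares 100 µl, takes a zero sample before adding enzyme, and samples at 2, 5, 10, 20 and 40 minutes. Include a 40 minute control without ATP.
- For native gels, stop each 10 µl sample in 10 µl of 2× native loading buffer containing 50 mM EDTA, which sequesters the magnesium, then freeze. Use no SDS or heat. In the pilot, confirm that adding stop buffer before enzyme prevents conversion.
- In session two, run the samples and standard on 15 to 20% native gels (or your SDS gels), one per pair, for roughly an hour at 150 to 200 V. Use a rapid Coomassie stain and photograph them.
- In Fiji, divide the product intensity by the sum of both bands, which corrects for uneven loading. Plot this against time and estimate the initial rate.

Cast gels yourself beforehand, since twelve precast ones could take half the budget, and check that you have enough tanks. If separation is poor, try a longer run or a urea gel. Keep your pilot images so that anyone whose gel fails still has data to analyse.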